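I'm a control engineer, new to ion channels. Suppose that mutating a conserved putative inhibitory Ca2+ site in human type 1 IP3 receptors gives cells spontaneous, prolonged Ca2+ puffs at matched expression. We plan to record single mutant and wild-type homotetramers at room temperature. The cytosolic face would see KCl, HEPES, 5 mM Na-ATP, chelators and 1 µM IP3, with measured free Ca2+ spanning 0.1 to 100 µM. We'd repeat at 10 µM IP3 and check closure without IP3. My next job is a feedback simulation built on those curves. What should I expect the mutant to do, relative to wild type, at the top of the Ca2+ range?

The textbook curve of open probability against Ca2+ is bell shaped, with fast positive feedback at low concentrations and negative feedback at high ones. Removing the inhibitory sensor should then leave the mutant active at 100 µM. That prediction assumes that this site alone produces the falling limb, and that the recording probes the same process that ends a puff.

The cellular result establishes neither. Matched expression excludes a simple excess of channels, but puffs arise from coupled channels responding to brief local signals. Easier activation or slower inhibition could produce spontaneous, prolonged puffs while leaving steady inhibition at high Ca2+ intact. Homotetramers rule out rescue by wild-type subunits, the two IP3 levels address inadequate stimulation, and the test without IP3 checks for a channel stuck open. Room temperature changes rates but applies to both proteins.

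The solution differs from cytosol in a more specific way. In cells, most ATP carries Mg2+, whereas this bath has 5 mM ATP and no magnesium. As free Ca2+ approaches 100 µM, a substantial fraction of the ATP binds calcium, putting CaATP in the millimolar range and lowering free ATP. Measuring free Ca2+ correctly does not prevent this. Since ATP itself regulates the receptor, the sweep changes several inputs together, and could suppress activity through a route that the mutation leaves intact and that matters much less during a puff.

The more likely outcome is that the mutant still shuts down substantially at the top of the range, perhaps much like wild type, even if its peak is higher or broader. This is a moderately confident expectation, with the mechanism less certain, and such a result would not disprove an inhibitory role for the site. Before treating the falling limb as the simulation's Ca2+ feedback, repeat the highest concentrations with much less total ATP at the same free Ca2+.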